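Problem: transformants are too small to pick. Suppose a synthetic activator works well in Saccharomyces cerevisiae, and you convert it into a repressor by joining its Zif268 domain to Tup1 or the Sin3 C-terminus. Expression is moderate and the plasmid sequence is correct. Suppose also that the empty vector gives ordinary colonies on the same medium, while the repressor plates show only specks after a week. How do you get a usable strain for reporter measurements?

Replace the DNA-binding domain. These Zif268 fusions can cripple growth, even though Zif268 is tolerated in a VP16 activator, and repeating the transformation only delivers the same protein. The best bet is that it carries the corepressor to stray genomic sites and turns off genes the cell needs to grow. Blaming its short, nine-base site is more of a hunch, since a difference in protein accumulation could matter instead.

Fuse Tup1 to TetR, which allows normal colony growth. As a starting arrangement, express it from the HAC1 promoter on a centromeric plasmid and insert four tet operators into the target promoter. With a TEF1 target, expect more than 100-fold repression against the same modified promoter without repressor. Inspect individual cells, since a little under a tenth stay brighter, and confirm that 50 µM tetracycline restores expression throughout the population.

Swapping only the corepressor is a poor fix, because Zif268 with the Mig1 fragment can grow yet leave a mixture of repressed and unrepressed cells. Set the specks aside and rebuild as TetR–Tup1.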